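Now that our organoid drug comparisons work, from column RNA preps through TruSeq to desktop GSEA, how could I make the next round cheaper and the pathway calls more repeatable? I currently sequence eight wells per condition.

The biggest saving is usually replacing TruSeq with early-pooled 3' libraries. I'd use BRB-seq on your column RNA at about 5 million reads per sample, which is generally enough for pathway analysis. For hundreds of wells, DRUG-seq also skips extraction, though matrix carryover needs testing. Keep TruSeq if you need splicing or fusions. Before switching, rerun leftover RNA from one comparison and check that the enrichment scores agree.

For repeatability, independent cultures matter more than wells. If your eight wells come from one plating, move to four separate passages with two wells pooled per condition, which also halves the library count. Include vehicle on every plate, randomize positions, and keep the matrix lot and organoid size consistent. Claims across patients need additional donor lines.

Very similar wells can give abundant genes outsized scores, so GSEA's default phenotype permutation may call false pathways. To check yours, plot signal-to-noise against mean count. If the spread keeps widening beyond a few tens of reads, redo those comparisons as below with classic scoring, which uses only ranks.

Analyze in DESeq2 with passage in the design, drop barely expressed genes, and rank the rest by Wald statistic. Run GSEAPreranked on Hallmark with 10,000 permutations, a fixed seed and the same MSigDB release each time. Use FDR below 0.05, since 0.25 is too lenient for preranked tests, which ignore correlation between genes. Cross-check key pathways with limma's camera, and trust those that keep their direction in every passage.

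You can test the cheaper depth for free by downsampling your existing data to 5 million reads per sample. If the pathways you care about drop out, try 10 million before ordering.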